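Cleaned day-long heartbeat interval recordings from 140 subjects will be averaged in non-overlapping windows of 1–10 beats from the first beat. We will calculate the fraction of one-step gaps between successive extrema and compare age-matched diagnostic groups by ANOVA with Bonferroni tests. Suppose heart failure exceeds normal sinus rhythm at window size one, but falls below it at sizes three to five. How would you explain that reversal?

I picture what the sinus node experiences, since this fraction measures how often its rhythm immediately reverses direction. A healthy node receives vagal modulation with each breath, roughly every four to six beats, and baroreflex modulation about every ten. Its intervals lengthen and shorten in runs. In heart failure both inputs weaken, leaving small, erratic alternations on top of slow drift.

Could the arbitrary window start matter? Shifting it changes individual averages, but a day provides roughly 20,000 windows even at size five, and breathing continually drifts against their boundaries. A bias would require sustained phase locking that differed between groups, so I expect a negligible effect. Residual ectopic beats or timing noise could add to the excess at size one, but cleaning limits the former, and neither readily explains the deficit after averaging.

I therefore read the reversal as a real difference in time scales. At size one, fragmented rhythm gives heart failure more adjacent extrema. Averaging three to five beats suppresses that jitter and exposes slow trends, including any periodic breathing, so extrema spread apart. In healthy subjects, the same averaging compresses surviving respiratory and baroreflex oscillations to about two or three points per cycle, making adjacent peaks and troughs more common than in heart failure.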